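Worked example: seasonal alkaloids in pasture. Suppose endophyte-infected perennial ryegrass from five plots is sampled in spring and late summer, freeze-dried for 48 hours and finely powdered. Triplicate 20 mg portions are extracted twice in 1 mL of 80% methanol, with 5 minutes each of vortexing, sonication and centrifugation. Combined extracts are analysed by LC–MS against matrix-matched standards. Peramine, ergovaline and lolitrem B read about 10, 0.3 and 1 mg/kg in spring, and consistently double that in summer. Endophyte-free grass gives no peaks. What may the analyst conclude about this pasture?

Let's follow the grass through the steps. Freeze-drying removes seasonal differences in water content with little heat, and powdering opens the tissue while mixing alkaloid-rich sheath with blade. Aqueous methanol wets the powder, suppresses enzymes and also extracts pigments and salts. Matrix-matched standards account for their effect on ionisation, while the endophyte-free grass argues against interfering plant peaks.

Those standards would not correct for alkaloid left in the pellet, so are two brief extractions enough? We have 50 mL of solvent per gram each time, acting on fine particles. Even the greasy lolitrem B amounts to only 20 to 40 ng in 2 mL, and 80% methanol should keep it dissolved and largely off the tube walls. If each pass recovered only 70%, as a rough illustration, two would recover 91%. To create the seasonal difference, spring recovery would have to be half of summer recovery for three chemically different compounds across five plots. That is implausible, although a third extraction would show any modest shortfall.

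What else could the handling do? Methanol and water, light and a warm sonicator can degrade ergovaline or convert it to ergovalinine. We have only ten minutes of sonication in total, however, and both seasons receive the same treatment. With extracts kept cool and dark, we expect a small bias at most, and it could not explain the doubling of peramine and lolitrem B.

We may conclude that all three endophyte alkaloids were about twice as concentrated in this pasture in late summer, at roughly 20 mg/kg peramine, 0.6 mg/kg ergovaline and 2 mg/kg lolitrem B in dry matter. That suggests more insect deterrence and greater risk to stock, with lolitrem B around the usual threshold for ryegrass staggers and ergovaline in a range that can aggravate heat stress. The measurements do not tell us whether the rise reflects more fungus, more synthesis or a changed mix of plant tissues.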